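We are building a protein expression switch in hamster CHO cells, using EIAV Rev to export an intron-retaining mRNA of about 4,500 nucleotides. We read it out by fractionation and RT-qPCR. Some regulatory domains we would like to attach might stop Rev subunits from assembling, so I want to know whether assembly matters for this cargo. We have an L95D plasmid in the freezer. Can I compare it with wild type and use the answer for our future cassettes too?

Modify that plasmid first. Plain L95D is defective in nuclear localization as well as assembly, so it would shut down even a cassette that hardly needs assembly, and you might discard usable designs.

1. Add an SV40 nuclear localization signal (NLS) to the end of full-length L95D, just before the stop codon. This suits your question because assembly stays severely impaired, so good export would argue that little is needed. Localization is only partly rescued, so expect some loss on any cargo. E109K is a useful companion that localizes normally, but it retains some assembly and could falsely reassure you. Find both positions by alignment to your Rev.

2. Verify the proteins in CHO cells. Stain for their location, and test association between differently tagged copies by co-immunoprecipitation or proximity ligation. If you can, include wild-type Rev with the same NLS to reveal effects of the fusion.

3. Set up a short and a long Rev-dependent control. A suitable mutant works on the short one and is impaired on the long one. If both fail, suspect a general defect.

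4. Titrate Rev, and measure total, nuclear and cytoplasmic RNA for every transcript against wild type and no Rev. Do not rely on the cytoplasmic-to-nuclear ratio alone. Stranded RNA probably decays, which can make export look better than it is.

5. Conclude that assembly matters if your cargo's deficit clearly exceeds the short control's.

Do not carry the answer over to other cassettes. Dependence tends to rise with exported length, retained introns included, and there is no cutoff that holds across response elements. You can explore your own range by lengthening the RNA while keeping its protein product and single functional element unchanged.

The evidence rests on two mostly overexpressed mutants, and length has not been separated from inhibitory RNA content, so test your finished fusions on each real cargo.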